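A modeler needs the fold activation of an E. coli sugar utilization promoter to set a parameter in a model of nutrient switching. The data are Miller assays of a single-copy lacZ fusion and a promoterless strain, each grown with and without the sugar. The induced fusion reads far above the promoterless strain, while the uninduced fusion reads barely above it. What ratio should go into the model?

The customary calculation subtracts the promoterless reading from both values before dividing, which assumes that the insert leaves background unchanged.

Each fusion reading is really F = P + B, where P is promoter output and B is background with the insert present. Subtracting the promoterless value N leaves P + (B − N). An insert can shift background by a few Miller units, perhaps by reducing read-through. That hardly affects the induced numerator, but it can cancel the denominator and send the ratio toward infinity, regardless of replication.

To measure B, change adenine −11 to thymine in every reporter-facing sigma-70 −10 element, preserving length, junctions and activator binding. Assay this mutant, M, beside the fusion in both media. Since M ≈ B:

Fold activation = (F_induced − M_induced) / (F_uninduced − M_uninduced).

For independent cultures, each difference has standard error √(SE_F² + SE_M²). If the denominator is indistinguishable from zero, supply only a lower bound. Background shifts are poorly characterized, so another fragment's value cannot substitute. Until M is measured, basal activity and the ratio remain unresolved.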